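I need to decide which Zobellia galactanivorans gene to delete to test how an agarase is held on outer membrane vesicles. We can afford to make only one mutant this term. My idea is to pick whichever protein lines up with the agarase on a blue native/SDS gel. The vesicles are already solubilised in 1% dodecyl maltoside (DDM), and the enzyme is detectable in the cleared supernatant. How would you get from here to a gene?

Spots on these gels arise when intact complexes separate in one direction and SDS releases their subunits in the other. Partners line up only if their complex first migrated as a tight band. Detergent also dissolves vesicle lipid, which stays in your supernatant and may spread that band into a smear, concealing the anchor you want.

I would wash before choosing a gene. Hold back some extract, then combine 150 µl with 1.35 ml of cold native buffer containing 0.5% DDM. Reduce this to 150 µl in a 100 kDa regenerated cellulose ultrafilter. Try brief spins at 3,000 × g with gentle mixing between them. Avoid finer filters, which trap DDM micelles. Repeat the protein assay and add G-250 dye to 0.125% as you load.

This remedy rests on gel appearance in a single species, so run the untreated portion alongside at matched protein. Look for agarase in the filtrate and for signs that its complex has split. Then identify compact spots aligned with the enzyme by mass spectrometry, and choose your deletion from those candidates.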